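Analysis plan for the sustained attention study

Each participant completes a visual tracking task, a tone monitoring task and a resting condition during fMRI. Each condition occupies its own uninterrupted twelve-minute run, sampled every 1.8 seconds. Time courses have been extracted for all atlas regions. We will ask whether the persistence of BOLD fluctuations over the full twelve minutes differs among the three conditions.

Hurst exponents tend to rise when brief task segments are cut out and joined, which calls for a similarly segmented reference. Here each condition is a complete run of equal length, so nothing is joined and intact rest is the proper reference.

We will use ordinary detrended fluctuation analysis. Each demeaned run will be cumulatively summed and quadratically detrended in windows of size s. The exponent will be the slope of log root-mean-square residual against log s over a common straight range. We will compare the three conditions directly within each region.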